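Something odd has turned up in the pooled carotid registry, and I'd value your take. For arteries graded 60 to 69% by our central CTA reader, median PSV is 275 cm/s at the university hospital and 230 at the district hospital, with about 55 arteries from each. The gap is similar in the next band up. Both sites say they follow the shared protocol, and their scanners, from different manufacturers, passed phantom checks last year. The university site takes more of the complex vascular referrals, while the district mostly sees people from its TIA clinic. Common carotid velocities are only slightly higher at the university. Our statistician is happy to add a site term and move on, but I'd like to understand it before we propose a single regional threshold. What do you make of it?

My best bet is a difference in how the sites measure the stenotic jet. A simple calibration error or generally higher flow would raise common carotid velocities by a similar 20%. Angle correction is the first suspect, because near 60 degrees a 5 degree error shifts velocity by roughly 15%, and aligning to the wall or the jet matters most within a stenosis. High gain, automatic tracing and scanner-dependent spectral broadening can add to this, and routine phantom checks often don't test velocity.

Next comes case mix. The university probably sees more severe stenoses and occlusions on the other side, which increase flow through the measured artery. Its complex referrals may also have longer lesions, which from about 7 mm tend to give faster jets for the same lumen area, potentially by enough to explain your gap. That effect may not hold everywhere, so check it in your registry. Selection could also contribute: if university patients reach CTA because of a high PSV, while TIA patients get it regardless, the university sample will be faster at every grade.

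Start with the data you have. Repeat the comparison without arteries opposite an occlusion or a stenosis of 70% or more, adjust for exact CTA percentage, and check what prompted each CTA. Ask your CTA reader for total lesion length and minimum lumen area, and see whether adding length divided by area shrinks the site term. Then have one reader, blind to CTA, remeasure about 20 stored studies per site, recording angle, cursor alignment, gain and tracing method. Ask each site for its working instructions too, as local habits often survive a shared protocol.

If that doesn't settle it, scan 15 to 20 patients with stenoses on both machines, ideally on the same day with a sonographer from each site using both. A gap that follows the operator calls for a common convention, with angles of 60 degrees or less and manual calipers. One that follows the machine calls for matched presets and a moving string phantom check. If it disappears, case mix or selection is the likely explanation.

I'd hold off on a single threshold, since a site term won't prevent patients being graded differently in clinic. If the gap persists, see whether the ICA/CCA ratio agrees better, and otherwise keep locally validated thresholds with CTA for borderline cases.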